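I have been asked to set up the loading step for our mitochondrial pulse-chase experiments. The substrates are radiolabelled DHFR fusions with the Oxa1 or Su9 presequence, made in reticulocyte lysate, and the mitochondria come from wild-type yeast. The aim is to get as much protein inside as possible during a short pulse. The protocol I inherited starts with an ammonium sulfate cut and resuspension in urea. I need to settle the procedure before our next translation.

If I copied that protocol, I could get a weak pulse and mistake it for the most these mitochondria can take. Unfolding DHFR sounds helpful, but both my presequences are strong, and the treatment can lower their import. The likely cost is losing targeting factors supplied by the lysate. TOMM34 is a known partner for Oxa1, while the explanation is less certain for Su9.

My default will therefore be lysate taken straight from the translation tube. I must also avoid a diluted master mix, because Oxa1-DHFR can aggregate within minutes in warm buffer. I will give the mitochondria ten minutes at 30°C with 2 mM each of ATP and NADH, then add lysate and mix instantly.

I cannot assume the same outcome for pulses under five minutes, so I will test half a translation each way at my real pulse length. Both need proteinase K and a control lacking membrane potential. I will judge by absolute protected mature signal, since a percentage of input would hide whatever I lose during precipitation.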